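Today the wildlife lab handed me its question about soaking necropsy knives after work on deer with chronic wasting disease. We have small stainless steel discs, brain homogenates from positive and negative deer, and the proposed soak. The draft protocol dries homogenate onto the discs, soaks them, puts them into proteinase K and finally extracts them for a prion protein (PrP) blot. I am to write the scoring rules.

The order matters here, because the enzyme meets protein that is still dried onto steel. Under those conditions, resistant PrP can lose intensity yet keep its undigested position. If my rules demanded the familiar 6–8 kDa drop, I might approve a soak that leaves knives contaminated.

My rule will be that PrP surviving on positive-deer discs is resistant, at either height, provided it vanishes from identically handled negative-deer discs. Their clearance tells me that steel alone does not protect normal protein. Both kinds of disc need strong undigested signal after a water soak, and I will adjust the enzyme dose until the negative ones clear. I also want liquid homogenates on the blot, with the negative disappearing and the positive shifting. Then I can compare equal disc equivalents from the proposed soak, water and sodium hydroxide.

Support for unshifted survival comes only from a mouse-adapted strain on beads. Deer prions may still shift, and my water-soaked discs will show whether they do. I will not call a blank disc noninfectious without a bioassay.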